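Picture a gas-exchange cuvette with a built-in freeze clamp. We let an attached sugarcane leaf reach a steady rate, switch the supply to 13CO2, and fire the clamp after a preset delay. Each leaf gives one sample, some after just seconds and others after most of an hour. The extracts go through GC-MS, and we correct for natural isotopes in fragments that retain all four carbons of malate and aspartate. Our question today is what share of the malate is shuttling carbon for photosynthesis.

You will be tempted to read the answer from where the malate curve levels off. But a mass spectrometer of any kind only tells you that a molecule is labelled. Given half an hour, malate doing other jobs can pick up label too, so that level is an upper limit.

We need a clock for the fast pool, and aspartate supplies one. It is made from the same oxaloacetate, and almost all of it serves photosynthesis. Check that its unlabelled share drops towards zero in one phase.

Now take the leaves clamped at 0, 5, 10 and 20 seconds. Give each leaf a point, with percent unlabelled aspartate on x and percent unlabelled malate on y. Fit a line and extend it to x equals zero. One hundred minus that intercept is your active percentage. If the line hits 85, then 15% is active.

We have assumed that the two active pools label at similar speeds, and laboratories' results do not all agree. So work out both numbers for your own leaves. They might differ twofold, or hardly at all.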